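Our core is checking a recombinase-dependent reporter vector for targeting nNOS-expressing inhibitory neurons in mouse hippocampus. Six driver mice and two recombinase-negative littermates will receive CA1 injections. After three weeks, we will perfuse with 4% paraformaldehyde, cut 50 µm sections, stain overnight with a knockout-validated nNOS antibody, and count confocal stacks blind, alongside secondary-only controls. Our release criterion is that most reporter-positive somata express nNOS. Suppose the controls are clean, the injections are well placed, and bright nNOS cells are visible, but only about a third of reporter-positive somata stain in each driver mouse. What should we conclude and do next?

We would be tempted to call the vector nonspecific, but clean recombinase-negative littermates argue against expression without recombinase, and good placement makes a targeting error unlikely. Transient developmental driver activity is also a poor explanation, since an injected vector needs recombinase to be present after it arrives. Ectopic driver expression remains possible, as does recombination in cells with very little Nos1 activity.

How much can we trust a negative cell, though? Knockout validation and secondary-only controls support the staining we see, but say little about what we miss. The bright cells are an easy standard to meet because they hold abundant nNOS. Many hippocampal interneurons hold much less, and their staining can be suppressed by 4% paraformaldehyde fixation. Overnight incubation may also leave the middle of a 50 µm section poorly stained. Meanwhile, a little recombinase can switch on a bright reporter permanently. We could therefore get one third in every mouse from a faithful vector, because every mouse shares the same histology.

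We cannot assume that explanation rescues the vector. CA1 pyramidal cells can also express low levels of nNOS, so the unstained cells might reflect faithful driver activity while being the wrong cells for an inhibitory targeting tool. Our best guess is that the antibody is undercounting, but we need evidence of both expression and cell identity that does not depend on that epitope.

For now, we should record the criterion as not demonstrated and hold release without rejecting the vector. On spare sections from the same mice, we will run fluorescent in situ hybridization for Nos1 and Gad1, recovering the reporter by immunostaining and counting blind. If most reporter-positive somata carry both transcripts, we can release it. If most lack either in sections where the probes clearly worked, this driver and vector combination is unsuitable for the intended targeting.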